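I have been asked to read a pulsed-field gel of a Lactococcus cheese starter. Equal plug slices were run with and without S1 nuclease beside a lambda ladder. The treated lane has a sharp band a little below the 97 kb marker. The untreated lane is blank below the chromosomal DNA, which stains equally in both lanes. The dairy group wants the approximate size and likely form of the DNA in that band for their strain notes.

Before I write anything, could a linear plasmid be covering a circle here? That happens when a band is already present without S1. A circle of similar size can wait in the untreated well, open during digestion, and land on that band. The lanes then match, and two plasmids pass for one. Sorting that out takes replicon-specific probes on a blot that includes the wells, plus a single-cut digest to test the apparent linearity.

My untreated lane has no plasmid band, however. A linear plasmid of this size would have entered the gel without help, and the equal chromosomal staining tells me that the lane was loaded. There is no pre-existing band for an opened circle to hide under. The ordinary reading applies, which is that circular DNA was held back until S1 made it linear.

I will therefore size it in the usual way.

1. I will check that the ladder is well resolved around the band and that the band lies clear of the compression zone.
2. I will measure the distance from the well to the band and to the markers on either side.
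3. I will interpolate between those markers. The ladder is linear DNA, as is the opened plasmid, so the comparison is appropriate.
4. I will round the estimate to suit the resolution of the gel and file it with the image and run conditions.
5. I will enter that size in the strain notes, with the statement that the band appears only after S1, as expected for circular plasmid DNA.

Two circles of nearly equal size could still share a band, so an exact count would need a validated assembly. The group has asked only for size and likely form, and this gel supplies both. I can send the answer today without ordering probes or further digests.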